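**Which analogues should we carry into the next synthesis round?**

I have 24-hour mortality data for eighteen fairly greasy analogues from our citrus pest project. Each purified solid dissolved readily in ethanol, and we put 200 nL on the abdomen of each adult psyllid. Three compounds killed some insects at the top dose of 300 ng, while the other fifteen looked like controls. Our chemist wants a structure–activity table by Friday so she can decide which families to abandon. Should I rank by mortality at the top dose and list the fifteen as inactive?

**Best answer**

Retest the series with 0.01% Tween-80 in all doses and controls before you rank or abandon anything. Your present numbers reflect delivery as well as toxicity. A lipophilic compound can dissolve perfectly in ethanol and still do almost nothing by contact until a trace of nonionic surfactant is added, probably because it spreads and penetrates poorly on wax. The apparent potency can be off by tenfold or more, and you cannot assume the error is equal across analogues. Your chemist could end up discarding her best family.

1. Make a 1% (v/v) stock by topping up 100 µL of Tween-80 to 10 mL with absolute ethanol. Dilute 1 mL of that to 100 mL with ethanol for your working vehicle.
2. Dissolve each analogue in it at 1.5 mg/mL. Concentration in mg/mL is dose in ng divided by droplet volume in nL.
3. Dilute threefold in the working vehicle to give about 300, 100, 33, 11 and 3.7 ng. Recenter the range after a pilot.
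4. Put 200 nL on each chilled adult's abdomen, using about ten insects per dose in each of three cohorts. Controls get the working vehicle.
5. For any analogue you might drop, run matched doses in plain ethanol too, with their own control.
6. Score at 24 hours and confirm that control mortality is under 10%. Correct the treated proportion dead, T, for the control proportion, C, using (T − C)/(1 − C).
7. Fit the curves and build your table from LD50 values with confidence intervals, stating the vehicle.

If an analogue fails both ways, consider another adjuvant or solvent, a higher dose, a synergist or injection before blaming its structure.

This surfactant effect is documented for only a few compounds, and 0.01% is a workable level that may not be optimal. Step 5 shows whether it matters for yours.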